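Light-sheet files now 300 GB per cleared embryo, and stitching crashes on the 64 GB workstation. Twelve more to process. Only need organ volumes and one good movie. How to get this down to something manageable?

Downsample before stitching, since organ volumes rarely need voxels finer than 10 µm.

1. Archive the raw data and work from a local SSD.
2. Convert the tiles to multiresolution HDF5 or N5 in Fiji's BigStitcher, loading virtually and allowing about 50 GB of RAM.
3. Align and fuse at fourfold downsampling per axis, which turns 300 GB into about 5 GB. If z is already coarse, reduce only x and y, giving about 19 GB, and use cached fusion.
4. Check the voxel size, then segment in 3D Slicer or Labkit.
5. Make the movie from your best embryo in napari or Imaris.

Before batching the rest, measure one small organ at twice the resolution and check that the volumes agree within a few percent.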